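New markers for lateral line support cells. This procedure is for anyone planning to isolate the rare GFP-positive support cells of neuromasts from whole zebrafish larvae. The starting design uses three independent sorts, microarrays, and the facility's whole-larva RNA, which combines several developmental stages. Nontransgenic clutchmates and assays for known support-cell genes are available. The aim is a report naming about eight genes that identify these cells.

1. Postpone the arrays until the sort has been checked. In one accessory-cell line, this design places pancreatic enzymes above real markers, some of which rank around 100 to 150 or lower. Gating GFP against PE and inspecting the cells do not rule this out.

2. Sort transgenic fish and nontransgenic clutchmates with identical settings. Events from the clutchmates reveal autofluorescent cells inside the gate.

3. Assay elastase 2 and a known support-cell gene by qPCR in both collections, in same-age whole larvae and in the facility RNA. This is the key control, since it shows whether any enrichment depends on the reference.

4. Change to same-age RNA if elastase is enriched only over the facility pool. If it is enriched over both, try a narrower gate when clutchmates give events, or removal of the viscera when they do not. Require lower elastase and an undiminished support-cell signal before continuing.

5. Profile, then assign the leading genes to tissues. A cluster from one unrelated organ is suspect.

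6. Draw candidates from at least the first 150 or so ranks, trying the positions of known tissue-restricted genes as a rough depth gauge. Simple top-down picking is acceptable when elastase is unenriched and no other organ dominates.

7. Test candidates by whole-mount in situ hybridization. It shows where the transcript lies, which qPCR on sorted material cannot.

8. Match the report to the evidence. If enzymes lead your list, you can safely write, "Pancreatic transcripts were enriched relative to the reference, which may reflect co-sorted cells or carry-over compared with younger animals." Writing "Autofluorescent pancreatic cells contaminated the sort" from the ranking alone goes too far. So does calling a weakly enriched gene absent, since expression in other tissues masks it. Name as markers only the genes you have seen in support cells of intact larvae, and list the rest as candidates.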